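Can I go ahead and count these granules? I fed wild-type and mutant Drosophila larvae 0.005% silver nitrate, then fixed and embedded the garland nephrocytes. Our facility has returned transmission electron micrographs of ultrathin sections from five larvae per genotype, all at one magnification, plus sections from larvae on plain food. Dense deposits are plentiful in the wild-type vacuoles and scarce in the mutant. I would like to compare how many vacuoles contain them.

Yes, count them on the micrographs you have. Extra preparation matters when silver-fed nephrocytes are photographed in brightfield, where the inclusions can be a weak yellow and every sample should first be browned with about 10 seconds of mercury-lamp light through a DAPI filter. Your images were made with electrons. Silver scatters these strongly whatever its visible colour, so there is no reason to add UV or repeat the preparation.

Hide the genotype labels and sample cell profiles systematically, without favouring those rich in deposits. Use the plain-food sections to define what counts as positive, since lysosomal contents and stain precipitate can also look dense. For each larva, divide the number of deposit-containing vacuoles by the total number examined, and avoid counting the same vacuole in neighbouring sections. Compare the genotypes using those five values each.

Record vacuole size too, because a thin section is more likely to miss a small deposit in an enlarged vacuole. If the identity of the deposits is in doubt, ask the facility for X-ray microanalysis.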